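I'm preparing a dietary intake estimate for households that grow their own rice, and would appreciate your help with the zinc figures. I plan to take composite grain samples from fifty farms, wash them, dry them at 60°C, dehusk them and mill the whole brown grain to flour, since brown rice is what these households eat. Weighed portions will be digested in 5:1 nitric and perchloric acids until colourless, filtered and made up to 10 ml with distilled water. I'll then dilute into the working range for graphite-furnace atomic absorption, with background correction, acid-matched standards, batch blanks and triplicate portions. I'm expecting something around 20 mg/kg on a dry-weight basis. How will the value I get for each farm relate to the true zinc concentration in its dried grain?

The digestion itself should recover your zinc well. Nitric and perchloric acids destroy the starch and phytate, zinc is not appreciably volatile under wet digestion, and it stays dissolved through filtration in strong acid. Briefly washing grain in its husk removes soil without much leaching, and milling the whole brown grain retains the zinc-rich bran.

Contamination from acids, filter paper, water and tubes deserves a calculation. A 0.5 g portion contains about 10 µg of zinc, giving 1 mg/L in 10 ml, so a 5% error requires 0.5 µg beyond what the blank corrects. Clean reagents should contribute well below that. The furnace needs a further dilution of several hundredfold, which makes matrix interference small but water purity important. Take your blanks through that same dilution to capture it.

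The surfaces your blanks never meet are the dehusker and mill. Rubber rollers can contain zinc oxide, and brass or galvanised parts can shed zinc. Adding 1–2 mg/kg would matter, but this is avoidable by dehusking by hand or with polyurethane rollers and grinding in stainless steel or agate. If you only have rubber rollers, compare a few samples with hand-peeled grain first.

With that ordinary care, each farm's value should closely match the true concentration in its dried grain, within roughly 5–10%, or 18–22 mg/kg for a true 20. A certified rice flour will confirm recovery. Grain dried at 60°C retains some water, so measure moisture on a separate portion when converting to strict dry weight or to rice as weighed by households.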